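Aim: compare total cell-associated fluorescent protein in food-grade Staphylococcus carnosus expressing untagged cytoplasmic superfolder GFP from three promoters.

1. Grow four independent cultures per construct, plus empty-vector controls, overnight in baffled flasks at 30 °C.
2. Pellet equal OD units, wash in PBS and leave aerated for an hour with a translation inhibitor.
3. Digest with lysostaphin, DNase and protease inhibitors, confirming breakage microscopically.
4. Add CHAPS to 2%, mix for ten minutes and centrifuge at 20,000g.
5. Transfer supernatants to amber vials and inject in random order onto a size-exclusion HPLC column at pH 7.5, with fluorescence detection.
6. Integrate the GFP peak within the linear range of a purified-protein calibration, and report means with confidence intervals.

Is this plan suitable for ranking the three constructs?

The first thing I want to know is whether the supernatant fairly represents the GFP in these cells. Routine bacterial extraction is built around E. coli, whose thin wall opens easily, whereas staphylococci have thick walls that resist lysozyme. Lysostaphin cuts the glycine cross-bridges present in S. carnosus, however, and microscopy confirms breakage, so that difference is covered.

Next I wonder whether centrifugation could discard part of the signal. That would matter for a wall-anchored or membrane-bound fusion, but this protein is untagged, cytoplasmic and highly soluble. The strongest promoter might produce some aggregates, yet superfolder GFP at 30 °C is unlikely to lose enough fluorescent material to reverse the order. Its compact barrel also tolerates a mild detergent such as CHAPS and resists proteolysis, with inhibitors adding protection.

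Fluorescence also depends on oxygen and pH, and a dense overnight culture can become oxygen-poor and acidic. Here the baffled flasks, PBS wash and aerated hour should let most remaining chromophore mature, while the translation inhibitor prevents new synthesis. Measuring at pH 7.5 removes reversible acid quenching, and amber vials limit bleaching in the queue.

Could something else be counted as GFP? Free flavins fluoresce in a similar range, but they elute much later on a sizing column, and the empty-vector controls would expose any overlapping flavoprotein. CHAPS forms small, essentially nonfluorescent micelles that should not disturb the peak. Staying within the calibrated linear range deals with detector saturation. Cell clustering can distort optical density, but all constructs share one host, and nothing stated suggests they would cluster differently.

I am fairly confident that the plan will rank the constructs by fluorescent GFP accumulated per OD unit after overnight growth, which matches the stated aim. The remaining risks of unequal extraction or maturation look small, and the confidence intervals will show whether any two constructs are too close to separate. I would go ahead as planned.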